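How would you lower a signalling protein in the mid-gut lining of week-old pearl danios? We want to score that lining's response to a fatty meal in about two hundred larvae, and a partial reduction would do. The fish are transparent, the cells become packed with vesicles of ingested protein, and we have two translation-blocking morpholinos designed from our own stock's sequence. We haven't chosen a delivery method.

Sequence mismatch is the first concern in an unfamiliar species, but designing against your own stock takes care of that.

I'd base the choice on the fact that your target cells already import large molecules from a fluid you can dose. Such cells may load themselves with a reagent that others exclude. Vesicles retain much of it, but sustained intake can make the escaping portion sufficient.

Your vesicle-packed lining may thus collect oligo from swallowed water. Overlooking that could commit you to two hundred gavages, or to egg injections that will probably have faded by the time of the meal.

In zebrafish, simply immersing larvae at 6 days post fertilization in 20 µM ordinary morpholino gives partial, useful knockdown, with uptake limited to pinocytic mid-intestinal enterocytes. The evidence covers few targets, and your species will need a pilot.

Dilute the oligo in fish water, allowing 20 nmol per millilitre, and include concentrations on either side. Soak for 24 hours before the meal and leave it in throughout. Allow about 48 hours of exposure if the protein is stable, and give siblings a matched control. Locate uptake with a fluorescein-tagged oligo and measure your protein in that segment, because unaffected gut will dilute the difference. If it falls, score the response there and confirm it with your second oligo.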